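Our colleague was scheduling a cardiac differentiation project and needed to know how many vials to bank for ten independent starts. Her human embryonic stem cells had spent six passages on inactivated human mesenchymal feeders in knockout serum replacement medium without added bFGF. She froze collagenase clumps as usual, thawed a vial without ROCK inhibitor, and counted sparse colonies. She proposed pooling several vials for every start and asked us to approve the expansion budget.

The budget rests on a recovery figure she may be able to improve. Preserving clumps is a rule that depends on the culture system. In hers, Accutase single cells can yield more colonies despite poor individual survival, plausibly because a well provides so many more cells than clumps.

She should first freeze matched wells both ways, one well per vial. For single cells, she should rinse with PBS, incubate in 1 ml of Accutase per six-well-plate well at 37°C for roughly nine minutes, and disperse gently. After adding 4 ml of medium, straining, counting, and spinning for five minutes at 200 × g, she can freeze in DMSO normally. Each preparation goes onto triplicate wells of fresh mesenchymal feeders. Adding bFGF would reduce recovery, so it stays out.

Yield per vial is the mean day-12 count of undifferentiated, alkaline phosphatase-positive colonies divided by the vial fraction seeded per well. She should divide colonies needed per start by that yield, round up, and multiply by ten. The evidence is too thin to budget on an assumed gain. Recovered cells also need marker and karyotype checks before differentiation.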